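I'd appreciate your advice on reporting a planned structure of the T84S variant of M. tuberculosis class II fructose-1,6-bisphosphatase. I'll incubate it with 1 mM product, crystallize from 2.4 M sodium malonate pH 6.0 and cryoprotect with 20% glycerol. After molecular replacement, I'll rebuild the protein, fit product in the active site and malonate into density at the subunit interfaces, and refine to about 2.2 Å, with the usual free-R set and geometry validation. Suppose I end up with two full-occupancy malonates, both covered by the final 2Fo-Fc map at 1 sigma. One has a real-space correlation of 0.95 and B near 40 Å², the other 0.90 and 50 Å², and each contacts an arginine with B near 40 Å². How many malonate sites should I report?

Let's list what the crystal has met and what each ingredient could leave at an interface. Malonate is the precipitant, but at pH 6.0 it is also a mixture of dianion and monoanion, well suited to pairing with arginine. At 2.4 M it can fill even very weak sites. Sodium and water are single peaks that would imitate a connected seven-atom molecule poorly. The phosphorylated product could also seek out arginine, but it is larger, has a conspicuous phosphorus and is outnumbered more than two thousandfold.

Glycerol is the serious alternative, since 20% is also over 2 M and its size is similar. To take these sites during cryoprotection, though, a neutral molecule would have to replace an abundant anion beside a positive charge. We can check for flat carboxylate ends with sensible salt bridges, but the chemistry and fit both favour malonate.

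Then we come to refinement. Could we be seeing noise reinforced by our own model? A final 2Fo-Fc map at 1 sigma is weak evidence alone, because the ligands contribute to its phases. However, seven light atoms bias the phases only slightly at 2.2 Å. A full-occupancy molecule placed in empty solvent usually develops B factors far above its neighbours and correlates poorly. Here we have 40 and 50 Å² against 40 Å², with correlations of 0.95 and 0.90. The second may be a little more mobile or less fully occupied, but neither behaves like an invented ligand.

We should report both malonate sites, giving their correlations, B factors and contacts, along with the customary omit map, in which we expect both to reappear. We should describe them as sites occupied in 2.4 M malonate, which does not by itself imply physiological binding or regulation.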